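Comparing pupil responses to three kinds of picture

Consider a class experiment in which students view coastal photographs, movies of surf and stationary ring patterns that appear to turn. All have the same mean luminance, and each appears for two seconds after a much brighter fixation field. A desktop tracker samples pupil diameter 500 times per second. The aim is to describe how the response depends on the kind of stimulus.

Pupils dilate steadily to the photographs and movies, but briefly constrict to the illusions. Omitting the first second removes most of this dip, and an overall mean blends it with the recovery.

Plot traces from onset, after subtracting mean diameter during fixation's last 500 ms. Using windows settled in a pilot, report an early fitted slope (for example, 400 to 650 ms), a late mean and the two-second mean. Negative slopes indicate constriction.

The dip may reflect perceived motion or image contrast. Without matched non-illusory controls and motion ratings, report it with its cause left open.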